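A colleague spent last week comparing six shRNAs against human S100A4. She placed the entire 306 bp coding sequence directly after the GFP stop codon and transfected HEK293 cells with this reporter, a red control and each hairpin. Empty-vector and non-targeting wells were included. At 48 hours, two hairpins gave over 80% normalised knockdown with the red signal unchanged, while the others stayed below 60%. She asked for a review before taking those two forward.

Most people would simply rank all six on the one reporter, and here that is right. A shared reporter becomes misleading when its insert runs to kilobases, because knockdown can be understated and sites remote from GFP tend to score poorly. Such targets are better divided into reporters of about 400–650 bp. Her whole insert is only 306 bp, so every site already lies near the junction, and dividing it would just add cloning. She should keep her ranking and proceed to the usual confirmation of both hairpins on the native transcript.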